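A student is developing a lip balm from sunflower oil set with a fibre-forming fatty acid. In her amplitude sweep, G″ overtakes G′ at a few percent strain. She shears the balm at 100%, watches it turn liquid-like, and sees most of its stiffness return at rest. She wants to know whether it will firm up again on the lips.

**1. Does her measurement answer that question?**

It does not, because smearing a thin film imposes far more than 100% strain. G″ exceeding G′ shows flow, but much of the network probably survives and reconnects. A gel that heals almost fully at 100% may regain only around a tenth of its stiffness after several hundred percent.

**2. What should she measure next?**

She should record a fresh sample's baseline, G′₀, at 1 Hz and a linear strain, typically 0.01–0.1%. She then alternates 3 minutes of shearing with 30 minutes at that small strain, climbing from 100% to 700% in increments of 100%. Each recovery is 100 × recovered G′ / G′₀. Because damage accumulates, she also cycles separate fresh samples three times at 100% and 700%, shearing for 10 minutes and resting for 50.

**3. Which result should guide the recipe?**

The severe result matters most, although she should report both with their timings. Slip can mimic damage, so poor recovery needs confirming with roughened plates. Evidence for 700% is limited, and her own series will show where healing fails, if it does.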